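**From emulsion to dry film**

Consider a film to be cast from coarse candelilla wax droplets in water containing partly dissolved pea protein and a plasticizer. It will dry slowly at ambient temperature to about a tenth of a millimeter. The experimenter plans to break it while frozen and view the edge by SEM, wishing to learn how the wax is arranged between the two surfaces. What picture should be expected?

Stain the wax with Sudan Red III before emulsifying, so that its position can be examined in optical sections. Expect those sections to show three layers by differential interference contrast (DIC), even though fracture SEM shows a compact, unlayered matrix with globules. The remaining steps follow from how the film and its images form.

First, drying leaves time for material to move. Some wax probably gathers toward the air side. The bottom could also become wax-rich, or could collect settled protein with some wax in it. Since the two faces need not be alike, mark the air side before cutting.

Second, a fracture image records the surface left by a crack. SEM may miss the zones because it mainly shows relief, although the optical procedure may also contribute bands. Since dye, preparation, optics and magnification all differ, keep the optical procedure whole at first, viewing the stained sections by DIC at 200×.

Third, protein can settle and edges can produce contrast without any wax. Cast a lipid-free control, and section and view it in exactly the same way.

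Fourth, DIC contrast does not identify a substance, whereas the dye marks lipid. Check color in bright field, choosing an evenly thick section because a thicker region also looks more deeply colored. A band redder than the core suggests lipid enrichment. A band that is no redder, especially one repeated in the control, points to settled protein or an edge effect.

Finally, material that collects at a face may alter its texture. Use SEM to seek porous patches on the air side at 1000× and irregular particles on the underside at 2500×, comparing several areas with the control. These features support the sections without identifying wax themselves.

The reporting rule follows. With only fracture images, write "no separate layers were resolved." With even stain and neither face looking coated, call the wax dispersed. With a redder band, report probable enrichment at that face.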